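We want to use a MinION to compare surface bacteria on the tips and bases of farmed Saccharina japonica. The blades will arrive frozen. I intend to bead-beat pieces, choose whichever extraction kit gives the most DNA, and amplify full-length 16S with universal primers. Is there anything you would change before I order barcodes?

Change the preparation first. Full-length primers amplify chloroplast DNA too, and homogenizing or swabbing this frozen kelp gives a higher chloroplast fraction than washing, which probably helps by sparing host cells. Longer reads will not win back that capacity.

Agitate 1.5–5 g of blade in PBS containing 1% BFR Peroxyvir biofilm remover for two hours at 25 °C and 180 rpm. Remove debris at 300 × g for 15 minutes, then pellet bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C. Expect less DNA than bead-beating gives.

Next, stop ranking kits by yield. GeneJET Genomic is the general starting choice, but for kelp, QIAamp Fast DNA Stool gives reproducible profiles from almost unmeasurable DNA, whereas most higher-yielding kits sequence poorly.

Any additional species needs its own pilot, since Ulva lactuca shows no clear chloroplast benefit over homogenizing. For your blades, order QIAamp, check the long PCR with neat, 1:10 and 1:100 wash extracts, and barcode those that amplify alongside a reagent blank.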